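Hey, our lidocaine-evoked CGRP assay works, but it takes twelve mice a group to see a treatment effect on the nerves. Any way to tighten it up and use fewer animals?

The biggest gain is usually from pairing. If the treatment can go on in the bath, give one sciatic nerve treatment and the other vehicle, randomise sides and analyse the difference within each mouse. That alone replaces two groups of twelve with one, and if the sides correlate at around 0.5, six to eight mice in total may do.

Then I'd work on the remaining noise:

- Standardise the tissue. Cut between the same landmarks, desheath consistently and avoid stretching. Keep the wash, temperature, volume and transfer times identical.
- Take two baselines and analyse the baseline-subtracted release, summing the stimulus and following fraction. Fold changes get noisy when baseline is near the detection limit.
- Finish with 60 mM KCl as a viability check. Only normalise to it if pilot data show that helps, since lidocaine or your treatment may change that response. Nerve weight or extracted CGRP content are alternatives.
- Check your lidocaine concentration. If you use 30 mM or more (1% is about 37 mM), try 10 mM. At 30 mM, sciatic nerve releases less CGRP and much of it bypasses TRPA1 and TRPV1, which can mask a treatment acting through them. The optimum is uncertain, so pilot the change. Make the solution fresh and check pH after gassing, because small shifts change how much enters the axons.
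- Keep paired samples on one ELISA plate, in duplicate if volume permits. If readings sit near the bottom of the curve, reduce the incubation volume.

If the treatment is given systemically or is a genotype, you can't pair sides. Instead, average both nerves per mouse, match littermates by age and sex, and run both groups each day, with day as a block in the analysis. The mouse is still your n.

Before changing anything, look through your old data. Poor duplicates implicate the ELISA, left-right disagreement points to handling, and shifts between days suggest solutions or plates. Fix the largest source, then recalculate the sample size. Cutting the standard deviation by 30% roughly halves the animals needed.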